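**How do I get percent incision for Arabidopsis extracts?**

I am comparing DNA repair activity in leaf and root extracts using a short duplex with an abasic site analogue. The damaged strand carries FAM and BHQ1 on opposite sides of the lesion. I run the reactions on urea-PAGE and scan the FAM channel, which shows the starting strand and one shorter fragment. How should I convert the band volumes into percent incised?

Run equal molar amounts of untreated and completely incised substrate beside your samples, and use those lanes to weight the bands. Image before adding any stain, subtract background, and calculate f as the incised standard's volume divided by the untreated standard's. For each extract, percent incision is 100 × fragment/(fragment + f × starting strand).

Don't be surprised if f is below two. A strand that is dark in the tube can be more than half as bright as its fragment after urea-PAGE, because much of BHQ1's quenching can be lost along the way. The best guess is a chemical change to the quencher, which FRET calculations do not account for. Taking f from those calculations or from a fluorometer would exaggerate the remaining substrate and could understate incision severalfold. Support for this comes from a narrow range of conditions, so let your standards decide the number.

With extracts, also compare the weighted total against an equally loaded no-extract lane. A shortfall suggests that labeled material is being lost or that your f is too high.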